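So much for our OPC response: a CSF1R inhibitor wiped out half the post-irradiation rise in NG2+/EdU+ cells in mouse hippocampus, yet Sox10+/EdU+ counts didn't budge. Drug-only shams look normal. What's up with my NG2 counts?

Your NG2 counts probably include dividing microglia or macrophages, which can label for NG2 and depend on CSF1R. Removing them would lower NG2+/EdU+ counts while sparing Sox10+/EdU+ cells. Few microglia divide at baseline, hence the normal shams. After irradiation many more do, and most stay branched, so they pass for OPCs.

Stain sham and irradiated sections, with and without drug, for NG2, EdU, Sox10 and Iba1 or PU.1. The lost population should be myeloid and Sox10 negative. Use confocal stacks, since OPC processes touching microglia can mimic double labeling. If Sox10-negative cells remain along vessels, check PDGFRβ for pericytes.

Some CSF1R inhibitors also affect OPCs, but your stable Sox10 counts argue against that.

You may still have an OPC response. Compare Sox10+/NG2+/EdU+ density between irradiated and sham mice, and report that as your measure.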